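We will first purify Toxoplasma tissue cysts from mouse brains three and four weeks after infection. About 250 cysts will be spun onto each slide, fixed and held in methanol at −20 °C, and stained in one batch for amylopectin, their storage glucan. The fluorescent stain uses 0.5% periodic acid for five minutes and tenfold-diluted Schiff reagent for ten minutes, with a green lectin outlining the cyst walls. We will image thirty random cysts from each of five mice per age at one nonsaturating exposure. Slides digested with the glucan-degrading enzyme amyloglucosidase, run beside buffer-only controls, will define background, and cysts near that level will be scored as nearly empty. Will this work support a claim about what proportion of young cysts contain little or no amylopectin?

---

A dim cyst can be called nearly empty only if its glucan stayed in place and had the chance to stain. Periodic acid oxidises other carbohydrates too, including those of the cyst wall, which could make an empty cyst look positive. The lectin outline allows the wall to be distinguished from the interior, however, and the digested slides estimate the signal from material other than glucan. This is unlikely to distort the count much.

Dilute Schiff reagent and an exposure that accommodates the brightest cysts will both reduce weak signals. Still, amylopectin offers an oxidisable site on nearly every glucose unit, and background is measured in the same batch at the same exposure. Substantial stores should remain distinguishable, and a category of little or none tolerates missed traces.

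Methanol raises a harder problem. It precipitates proteins without crosslinking them and strips lipids from membranes. Large glucans are poorly soluble in it, so dense, mature granules should survive storage. The slides then pass through aqueous acid, stain and washes, however, with no intact membranes or crosslinked protein mesh to retain small or loosely packed glucan. Young cysts that are still building their stores may hold much of their amylopectin in that form. They could therefore lose a disproportionate share and appear empty despite containing glucan in the mouse.

The controls would not reveal this. Digested and buffer-only slides share the same fixation, so a cyst emptied during processing would match the background just as a truly empty one does. Five mice per age would simply reproduce the bias.

As planned, the work risks overstating the proportion of nearly empty cysts. The size of any loss is uncertain, but it is credible and bears directly on the claim. Slides from each preparation should also be fixed in paraformaldehyde, kept out of methanol and stained alongside, with their own digested controls to account for aldehyde background. The proportion should be reported as biological only if both fixations agree.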